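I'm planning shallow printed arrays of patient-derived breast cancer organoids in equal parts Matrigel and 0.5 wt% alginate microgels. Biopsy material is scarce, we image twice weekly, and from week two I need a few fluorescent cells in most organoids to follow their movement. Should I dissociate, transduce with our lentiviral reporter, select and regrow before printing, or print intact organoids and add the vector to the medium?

Best answer: Your choice turns on whether something can cross a two-component material, and it's natural to answer from each component's reputation. Those reputations were earned in other conditions. Changing a material's concentration and form, then combining it with another, can change what passes through.

In your arrays, Matrigel fills the gaps and alginate supplies the particles. The first blocks transduction when set alone, and the second is known for a fine mesh, so the blend sounds sealed. Believing that would cost you time and scarce tissue on selection you don't need.

Print first. In this formulation, vector added after gelation labels close to nine organoids in ten, against almost none in pure Matrigel. Access is probably better, though nobody has established why. Keep the prints at one shallow depth and set them for 5–10 minutes at 37 °C. Use a few spare wells to choose dose and exposure, including Matrigel-only, suspension and no-vector controls, and check that you get enough labeled cells per organoid. Then add vector several days before tracking begins.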